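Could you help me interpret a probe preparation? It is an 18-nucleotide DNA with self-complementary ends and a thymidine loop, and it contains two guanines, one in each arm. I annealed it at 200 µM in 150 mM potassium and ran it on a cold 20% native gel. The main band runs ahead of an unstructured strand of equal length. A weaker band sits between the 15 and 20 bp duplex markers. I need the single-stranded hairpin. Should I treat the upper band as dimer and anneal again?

Yes, that is the sensible reading. I would hesitate over a band in that position if your strand had four runs of two guanines. In potassium, such strands can form one-stranded quadruplexes whose loop arrangement makes them as slow as multistranded species, and the gel then cannot tell you the strand number. Your probe has only two guanines in total, so it cannot fold into a quadruplex by itself.

What you have fits ordinary competition between a hairpin and a duplex. The compact hairpin runs fast. Two copies can also pair through their arms, leaving the thymidines as an internal loop, and that species should run roughly where your upper band does. Annealing at high DNA and salt concentrations encourages it.

Dilute the probe to a few micromolar in low-salt buffer, heat it to 95°C for about three minutes, and put it straight on ice. Add your working salt afterwards. Then repeat the gel at the concentration you intend to use, and go ahead if the upper band is negligible.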